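Culturing Impatiens buds with Agrobacterium is meant to move genes into the plant. I read that the conventional two or three days achieve almost nothing, whereas six or seven work well, for no known reason. Following convention, I would have called the tissue untransformable.

Morpholinos, which make cells skip a piece of RNA, can also disappoint at first in mature lab-grown retina. Their effect builds for weeks, possibly in part because entry is slow. Both methods get written off when given only the time that easier material needs.

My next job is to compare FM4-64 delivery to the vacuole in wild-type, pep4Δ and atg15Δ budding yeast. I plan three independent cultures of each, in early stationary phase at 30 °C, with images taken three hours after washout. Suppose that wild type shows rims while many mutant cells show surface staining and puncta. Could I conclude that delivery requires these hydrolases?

I'd be letting the healthy strain set the finishing time for the impaired ones. At one endpoint, a reduced rate and a dead stop can look alike. My mutants stand where the buds and retina stood, and "required for delivery" would be my version of "untransformable". I'd risk overstating the defect, and might mistake the puncta for broken-up vacuoles too.

The match has a limit. Extra time is known to help those tissues, whereas longer chases haven't been shown to label these mutants cleanly. I need a fallback.

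Three hours is already what early stationary wild type needs, against half an hour in log phase. Both mutants are slower still, for unknown reasons, so I could claim only that delivery was incomplete at three hours.

I'll pulse with 2 µM dye for five minutes and chase in spent medium for three, four and five hours, wild type included, staggering pulses to match culture age at imaging. Each strain gets the earliest time that gives reliable rims. Failing that, I'll find its vacuoles by transmitted light and report the fraction still incompletely labelled.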